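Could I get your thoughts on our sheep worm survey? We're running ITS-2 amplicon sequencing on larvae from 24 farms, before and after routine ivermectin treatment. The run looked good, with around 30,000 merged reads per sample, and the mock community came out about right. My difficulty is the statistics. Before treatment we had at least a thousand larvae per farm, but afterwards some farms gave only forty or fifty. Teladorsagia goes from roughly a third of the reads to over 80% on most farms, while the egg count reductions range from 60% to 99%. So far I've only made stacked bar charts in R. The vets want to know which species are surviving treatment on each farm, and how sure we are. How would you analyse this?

I'd estimate egg count reduction per species on each farm, basing uncertainty on eggs and larvae counted, since 30,000 reads from forty larvae still represent only forty.

1. Apply species correction factors, then multiply proportions by egg counts. Teladorsagia rising from 33% to 80% means a 98% reduction if the total fell 99%, but just 3% if it fell 60%.
2. Draw egg count posteriors using eggCounts, and proportions from a Dirichlet (proportion times larvae sampled, plus 0.5). Multiply the draws and calculate reductions.
3. Plot these by farm with 90% intervals, classifying them against WAAVP thresholds as susceptible, resistant or inconclusive.

Tell the vets that a species undetected among forty larvae could still make up 7% of survivors, and confirm dosing before declaring resistance.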